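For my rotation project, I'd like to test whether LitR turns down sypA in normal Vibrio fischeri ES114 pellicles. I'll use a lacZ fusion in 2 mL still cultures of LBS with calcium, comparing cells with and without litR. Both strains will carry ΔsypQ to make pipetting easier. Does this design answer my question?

The ΔsypQ in both strains is what catches my eye. In that background, deleting litR roughly doubles the sypA signal, whereas matrix producers show almost no rise.

Run the same comparison with sypQ intact alongside yours. If the fold changes conflict, trust neither until you have included the biofilm cells. The first fix to try, as yet unvalidated, is lysing entire cultures, pellicle and wall growth included, checking lysis microscopically and normalizing to protein. Keep your pair if clear signals then agree. If not, go with the fully lysed intact pair.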